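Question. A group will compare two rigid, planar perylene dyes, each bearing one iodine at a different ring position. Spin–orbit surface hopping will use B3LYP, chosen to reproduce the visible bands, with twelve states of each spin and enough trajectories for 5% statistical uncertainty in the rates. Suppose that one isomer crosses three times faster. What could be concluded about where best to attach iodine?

Model answer. Sampling noise is the usual objection, but a threefold difference far exceeds 5%. The weaker link is that the method is validated on one class of excitation while the rate may be controlled by another. Since mixing varies as (coupling/gap)², an untested error in a gap is magnified, and it need not cancel between molecules whose gaps differ.

In iodinated BODIPY, low ππ* states couple feebly to each other and strongly to high iodine lone-pair (nπ*) states. B3LYP underestimates those charge-transfer states by more than 1 eV despite describing bright singlets well. The perylenes also have iodine on a flat π system, so the same fault should be suspected. Both might be overmixed, especially the one with the smaller gap, making its advantage look too large.

No design rule follows until the functional is shown to place the iodine states correctly. For each isomer, the group should compute at least ten singlets and ten triplets with ADC(2), adding roots until nπ* and C–I σ* states appear, and compare by orbital character. If B3LYP puts them far too low, the dynamics should be repeated with a functional that passes, trying hybrids near 50% exact exchange and retaining all the strongly coupled states.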